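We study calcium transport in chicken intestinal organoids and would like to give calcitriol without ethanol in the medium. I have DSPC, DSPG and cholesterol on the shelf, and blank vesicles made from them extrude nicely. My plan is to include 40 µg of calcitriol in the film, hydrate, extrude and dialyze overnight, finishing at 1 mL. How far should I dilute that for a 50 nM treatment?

Use unsaturated DOPC instead of DSPC, and assay the dialyzed stock by reversed-phase chromatography before diluting it. Although calcitriol is lipophilic, cholesterol-containing DSPC vesicles end up with around 2% of it, against around 60% for DOPC. Reversing the charge does not help, and both kinds look alike by size and zeta potential. Your recipe should yield roughly 2 µM with DSPC or 58 µM with DOPC, though these figures are only lightly tested. Divide your measured concentration in µM by 0.05 to get the dilution factor.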